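A treatment that exceeds a tissue's tolerance produces damage that can masquerade as biology. Tetanus toxin light chain, expressed to silence fly smell neurons, also injures their axons at high levels. Altered nerve structure may then be wrongly credited to silence.

Likewise, plant embryos placed on an auxin synthesis inhibitor immediately after dissection can all die. The reason is unknown, but their failure to form new embryos resembles a specific hormone requirement.

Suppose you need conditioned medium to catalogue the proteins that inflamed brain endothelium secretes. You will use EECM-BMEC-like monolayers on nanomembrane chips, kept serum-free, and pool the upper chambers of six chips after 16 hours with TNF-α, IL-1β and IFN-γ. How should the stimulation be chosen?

The producing cells, like those neurons and embryos, must endure the whole exposure, or their injury enters the data. Dying endothelium would spill its contents and lengthen your list of supposedly secreted proteins. These cultures are unexpectedly fragile: far below customary ng/ml doses, 25 pg/ml of each cytokine disrupts most barriers and 50 to 100 causes cell loss. Waiting before treatment helps flies and embryos, but is not an established remedy here.

1. Pilot 0, 1, 10, 25, 50 and 100 pg/ml for 16 hours.
2. Survey each live membrane for gaps before collecting.
3. Compare nuclear counts and ICAM-1 with same-day controls.
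4. Pool only from activated, fully covered chips, expecting about 10 pg/ml to suit.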